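A tool that misses part of its target population makes real differences look small. In newly injured mouse hearts, a fluorescent reporter of fibroblast activation misses most cells that already contain the activation protein, probably because it trails the protein. Sorting by fluorescence then compares activated cells with a mixture containing many more of them.

**Exercise**

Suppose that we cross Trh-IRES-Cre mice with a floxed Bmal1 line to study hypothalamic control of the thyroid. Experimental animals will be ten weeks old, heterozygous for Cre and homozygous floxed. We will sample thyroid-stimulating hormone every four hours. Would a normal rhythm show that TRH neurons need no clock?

**Solution**

The inference requires complete coverage, which nobody has measured, and unaffected cells can carry on a population's work. Our "knockout" neurons, like the dark fibroblasts, might be a mixture, so a needed clock could appear dispensable.

There is a nearby precedent. Heterozygous Crh-IRES-Cre can spare both BMAL1 in paraventricular CRH neurons and the corticosterone rhythm, probably through incomplete recombination, whereas homozygous Cre removes the protein. Reports conflict, and this driver needs its own test. Score BMAL1 in individual TRH neurons with one and two Cre copies. If deletion needs two, and the insertion leaves Trh working, use homozygous knockouts and check that Cre/Cre; Bmal1(+/+) controls are normal.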